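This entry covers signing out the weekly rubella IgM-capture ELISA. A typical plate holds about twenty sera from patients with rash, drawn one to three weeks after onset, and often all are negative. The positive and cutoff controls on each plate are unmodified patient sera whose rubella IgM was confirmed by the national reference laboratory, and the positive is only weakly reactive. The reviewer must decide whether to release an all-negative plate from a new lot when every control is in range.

Hastily marking this plate as unverified would delay sound results. All-negative plates are in doubt when their controls are surrogates, such as biotinylated IgM, that develop colour even if antigen or detection antibody has failed. Our controls are independently confirmed rubella IgM sera, which need every reagent that a patient's sample needs. Their signal shows that the whole assay worked, so follow the ordinary procedure.

1. Record the control readings and lot number. The weak positive's passing result documents that this lot detected a modest amount of specific IgM in this run.

2. Calculate each sample's ratio to the cutoff and apply the usual thresholds. The cutoff serum passed through the same reactions as the samples, so the comparison is meaningful.

3. Release the negatives as "rubella IgM not detected". Repeating the plate or running wells without antigen would only answer a question that the controls have already settled.

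4. Give the interval between rash onset and collection on each report, because clinicians interpret IgM results in light of timing.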